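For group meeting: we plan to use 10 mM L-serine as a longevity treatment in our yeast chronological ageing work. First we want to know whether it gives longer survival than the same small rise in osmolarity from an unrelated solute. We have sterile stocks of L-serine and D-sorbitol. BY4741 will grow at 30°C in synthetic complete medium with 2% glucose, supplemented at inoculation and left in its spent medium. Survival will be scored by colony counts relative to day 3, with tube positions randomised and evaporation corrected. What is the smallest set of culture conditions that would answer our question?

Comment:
Our question names a single comparison, so we first need to know whether equal concentrations of these solutes give equal osmotic increments. Serine is essentially a neutral zwitterion at the pH of synthetic complete medium and brings no counterion, while sorbitol does not dissociate. At 10 mM, each adds about 10 milliosmoles per litre to a medium in which glucose alone supplies about 110. Equal molarity, delivered in equal volumes, is a fair match.

The two solutes will have different fates, since the cells can consume serine whereas BY4741 should leave sorbitol largely untouched. The match will therefore drift, but by an amount that is small beside the changes from glucose consumption and ethanol production. We are asking about the same rise imposed at inoculation, and sorbitol supplies that. Serine metabolism might also alter acidification or acetate accumulation, both of which matter for survival in spent medium. That would be a route by which serine works, though, and buffered cultures or transfers to water would address a later question about mechanism.

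Could a difference in growth masquerade as longevity? Serine might change the final cell density, but each culture is scored against its own day 3 count, by which time growth on 2% glucose should be largely finished. Evaporation and tube position are already handled. We might also add an unsupplemented culture out of habit. It would tell us whether either additive changes survival relative to plain medium, but no result from it could change whether serine cultures outlast sorbitol cultures, which is all we intend to claim for now.

Two conditions are enough, and we see little room for doubt about that. We will grow BY4741 in the stated medium with either 10 mM L-serine or 10 mM D-sorbitol, using our usual independent replicate cultures, and compare the survival curves. If the serine curve declines more slowly, we will conclude that serine gives longer survival than the same initial osmotic increment from sorbitol.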